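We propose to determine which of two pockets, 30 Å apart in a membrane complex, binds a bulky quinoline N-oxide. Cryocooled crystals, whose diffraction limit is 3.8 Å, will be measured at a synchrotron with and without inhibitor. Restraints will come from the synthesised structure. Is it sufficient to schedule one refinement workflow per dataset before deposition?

I paused over a sensitive compound being examined by an energetic method, since that can produce a new form which is mistaken for the old. With quinoline N-oxides, the oxygen can move to a ring carbon, probably through irradiation, regardless of stock purity. In a detailed map, one would find that atom in omit density and deposit the isomer observed.

For such a change to mislead, however, a conclusion has to rest on that atom's position. Yours concerns pockets 30 Å apart, and at 3.8 Å the map cannot show which of two adjacent ring atoms bears an oxygen. Competing refinements would decide nothing.

The schedule is sufficient. When density cannot distinguish the isomers, the supplied compound is the right model. Refine the N-oxide as planned, and state on deposition that its connectivity comes from the synthesis and is unconfirmed at this resolution.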